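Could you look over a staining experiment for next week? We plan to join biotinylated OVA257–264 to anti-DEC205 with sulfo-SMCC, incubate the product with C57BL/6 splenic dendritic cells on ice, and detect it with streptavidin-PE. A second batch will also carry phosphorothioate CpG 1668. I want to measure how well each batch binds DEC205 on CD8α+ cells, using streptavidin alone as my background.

Change the antigen format first. Coupled OVA257–264 binds these cells independently of DEC205, even on ice, and a streptavidin-only background would let you count that as receptor binding. Fuse full-length ovalbumin genetically to the antibody, or couple a 36-residue peptide covering OVA257–264 and OVA323–339. Both remove the stray staining.

Your second batch needs more care, because CpG supplies its own binding route, which persists on a fusion. Test each cargo as follows.

1. Stain on ice at 30 nM with bare antibody, the conjugate and an isotype bearing identical cargo. Use an anti-immunoglobulin secondary that detects all three.
2. In parallel tubes, 15 minutes earlier, add unlabelled anti-DEC205 (100 µg/ml), free unmodified peptide (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM). Read these and their unblocked partners through a label on the conjugate, such as biotin.
3. Gate both CD8α+ and CD8α− cells.

With CpG present, one competitor may block little or nothing, so don't exclude a route on that basis. Report binding as DEC205-specific only where the isotype is negative and antibody blockade is complete.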